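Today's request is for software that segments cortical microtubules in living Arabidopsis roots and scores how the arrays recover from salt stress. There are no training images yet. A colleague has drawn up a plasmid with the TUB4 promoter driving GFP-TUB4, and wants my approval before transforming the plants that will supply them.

That plasmid would give me little to segment. The wild-type fusion labels shoot microtubules but remains cytosolic in roots, where diffuse signal could pass for salt damage. I will ask for tubulin's Thr166 to be replaced with alanine, keeping the native promoter and N-terminal GFP. This phosphosite change, T166A, gives strong root labelling with no reported growth defects. The growth evidence is only qualitative and normal dynamics are unproven, so we should compare growth with untransformed plants and check recovery with an independent marker.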